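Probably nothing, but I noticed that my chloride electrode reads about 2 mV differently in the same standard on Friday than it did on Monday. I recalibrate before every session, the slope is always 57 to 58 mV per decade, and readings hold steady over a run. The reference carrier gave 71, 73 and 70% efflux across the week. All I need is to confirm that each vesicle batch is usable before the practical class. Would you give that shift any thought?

No, a 2 mV shift over a week is normal electrode drift, usually from small changes in the reference junction or room temperature, and recalibrating each session takes care of it. Your slope is close to the theoretical 59 mV per decade, the readings are stable, and 70 to 73% efflux is very good agreement.

Carry on checking each batch with the reference carrier. If it has a flat baseline and gives about the usual efflux, it's ready for the class.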